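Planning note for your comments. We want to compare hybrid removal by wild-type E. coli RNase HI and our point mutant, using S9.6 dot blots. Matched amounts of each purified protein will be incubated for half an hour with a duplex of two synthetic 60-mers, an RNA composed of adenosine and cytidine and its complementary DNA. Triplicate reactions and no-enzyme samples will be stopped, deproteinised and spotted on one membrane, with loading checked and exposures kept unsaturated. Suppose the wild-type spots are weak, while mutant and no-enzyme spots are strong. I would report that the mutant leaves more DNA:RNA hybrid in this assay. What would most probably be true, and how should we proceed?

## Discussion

My first reading is the ordinary one: wild-type RNase HI digests the RNA strand, the S9.6 epitope disappears, and an impaired mutant leaves it standing. For that to be wrong, the wild-type reaction would have to retain hybrid that the blot misses, or the mutant reaction would have to give signal from something else.

Could the strong spots be double-stranded RNA? S9.6 does cross-react with it, which is a real problem in cellular extracts. But an RNA containing only A and C has no Watson-Crick partners within itself, and these strands are synthetic, so there is no credible source. The antibody also has sequence preferences, but every reaction contains the same duplex, and the strong no-enzyme spots show that it is detected.

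Could the protein interfere? An inactive mutant might stay bound and mask the epitope or change membrane retention, but deproteinisation removes it, and masking would weaken the mutant spot anyway. The released G- and T-containing DNA might fold on itself, but it would be freed mainly in the wild-type reactions, where signal is low. Loading checks, triplicates and unsaturated exposures on one membrane leave little room for a spotting artefact.

Partial digestion could leave short hybrid fragments that melt or bind the membrane poorly. That would still reflect cleavage of the starting duplex, so it could affect the size of the difference but hardly its direction. Likewise, a poorly folded mutant would change the explanation without changing the statement, which claims nothing about mechanism or rate.

None of these alternatives fits better than the simple reading. I am confident that the mutant most probably does leave more DNA:RNA hybrid than wild type under these conditions. I would go ahead as planned and report it in the proposed words.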